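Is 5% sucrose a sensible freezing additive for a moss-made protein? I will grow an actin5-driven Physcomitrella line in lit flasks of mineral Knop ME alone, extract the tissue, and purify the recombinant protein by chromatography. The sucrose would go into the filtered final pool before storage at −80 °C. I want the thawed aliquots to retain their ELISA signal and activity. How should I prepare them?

The usual approach is to add sucrose and freeze small aliquots, and its only real drawback here is that the sucrose follows the protein into later assays. Matching your blanks takes care of that, so the approach suits your purpose.

Sugar does cause trouble at a different stage of moss work. When living protonema is fed 1% sucrose for two to three weeks, measurable product disappears from the tissue of at least one actin5 line. Your cultures grow on mineral medium, and the sucrose first meets the protein after purification. No living moss is being fed, so that effect gives you no reason to change the storage buffer.

1. Put the purified protein into a buffer in which it is known to be soluble and active, and keep it cold.
2. Prepare 50% weight per volume sucrose in the same buffer, and filter-sterilise it.
3. Add one volume of this stock to nine volumes of protein, giving 5% sucrose. Mix gently to avoid foam.
4. Measure concentration, ELISA signal and activity now. Taking the baseline after mixing keeps the dilution from being mistaken for a storage loss.
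5. Dispense single-use portions into labelled, low-binding tubes suitable for freezing. Snap-freeze them and move them to −80 °C.
6. Thaw one portion promptly, mix it gently and place it on ice. Spin it briefly and look for precipitate.
7. Repeat the baseline assays, with the same final sucrose concentration in standards and blanks. Divide each thawed value by its starting value to obtain recovery, just as you would for any newly stored protein.
8. Take a fresh tube for each experiment, since repeated freezing and thawing can damage proteins.

Go ahead with 5% sucrose in the final pool and freeze it in single-use aliquots.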